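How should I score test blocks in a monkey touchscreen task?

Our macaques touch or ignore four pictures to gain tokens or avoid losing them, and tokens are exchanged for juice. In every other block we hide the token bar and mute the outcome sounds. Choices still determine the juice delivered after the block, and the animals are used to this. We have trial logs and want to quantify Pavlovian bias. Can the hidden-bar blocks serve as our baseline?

Treat the hidden-bar blocks as their own experimental condition, and predict that bias will be higher there. They make a poor baseline because the pictures remain valuable while actions lose their visible effects. In people, this tends to reduce responding mostly to loss cues, and can add a third or more to the bias despite slightly better overall performance. Even the human evidence is slim, so your logs must settle whether macaques do likewise.

Start with percent correct for each animal, picture and block. The index is (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). Keep one value per block type, and use the visible-bar value when comparing with tasks that always give feedback.

For the test, use a mixed model: accuracy ~ action × valence × block type × centered block number. Set go, win and visible to −0.5, and nogo, avoid and hidden to +0.5. More bias with the bar hidden appears as a positive action × valence × block type coefficient. Let that slope vary by animal if you can. With few monkeys, show each individually. Estimate the trend across blocks too, since hidden blocks follow visible ones and bias may grow with practice.

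Above all, plot the change for every picture, together with total accuracy and go minus nogo accuracy. An animal that touches loss pictures less will fail more go-to-avoid trials and pass more nogo-to-avoid trials. Its index climbs although it may earn just as much juice.

Such a climb might reflect reduced perceived control. It might equally reflect general hesitancy, with go-to-win too close to ceiling to move. See whether the effect survives trial-level logistic regression, and whether it holds against neighboring blocks, which helps reveal nonlinear learning. Then compare models allowing go bias, Pavlovian weight or both to shift with block type. Monkeys cannot rate their sense of control, so testing that account means manipulating how much their choices determine outcomes.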